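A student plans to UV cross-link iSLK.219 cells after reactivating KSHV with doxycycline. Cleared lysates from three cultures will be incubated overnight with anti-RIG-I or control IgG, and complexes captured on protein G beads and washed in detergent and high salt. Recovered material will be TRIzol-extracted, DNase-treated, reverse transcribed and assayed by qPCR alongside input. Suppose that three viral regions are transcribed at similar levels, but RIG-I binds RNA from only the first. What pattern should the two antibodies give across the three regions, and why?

My first worry is viral DNA, which is abundant after reactivation and would amplify with the same primers. To mislead, though, it would have to survive stringent washes, TRIzol partitioning and DNase in amounts rivalling the bound RNA. I expect only traces, and these should not favour one region or one antibody. A reaction without reverse transcriptase would confirm that.

I also wonder about recovery, because RNA covalently attached to protein can be lost to the TRIzol interphase. Digesting the beads with proteinase K first is worthwhile. That loss would shrink the signal, but it would not move it to another region, and RNA held tightly without a cross-link would still be released.

So I expect anti-RIG-I to recover clearly more of the first region than IgG does, expressed as a percentage of input. The second and third regions should sit near IgG background, provided they lie on separate RNAs from the first, and IgG should be low for all three. The inputs should look similar across regions. The difference arises because the antibody retrieves RIG-I with its attached RNA, while transcripts that are merely abundant are mostly washed away.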